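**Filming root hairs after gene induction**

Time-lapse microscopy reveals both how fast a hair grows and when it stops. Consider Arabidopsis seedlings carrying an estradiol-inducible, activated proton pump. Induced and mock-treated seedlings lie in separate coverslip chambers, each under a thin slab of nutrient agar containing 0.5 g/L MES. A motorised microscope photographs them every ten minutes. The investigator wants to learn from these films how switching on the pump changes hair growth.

Simply comparing the two sets of films mixes the pump's action on the cell with its action on the chamber. At 0.5 g/L, or about 2.5 mM, MES is too dilute to absorb the extra acid, and low external pH shortens hairs. A hair may start quickly, stop early and finish short, making the pump appear inhibitory. Stronger buffering can reverse that ranking.

The experiment therefore needs four groups, with induced and mock-treated seedlings each under standard slabs and slabs containing 10 mM MES (1.95 g/L anhydrous). Set both media to pH 5.7 with KOH, preferably matching potassium. Use seedlings of one age and several chambers per group. Follow about ten hairs per group until they stop, allowing eight to ten hours, and record rate, duration and final length separately.

Test the induction-by-buffer interaction with chambers as replicates. Shortening that disappears or reverses under strong buffer implicates acidification of the slab. Because 10 mM is not an established optimum, check that slab pH holds until filming ends.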